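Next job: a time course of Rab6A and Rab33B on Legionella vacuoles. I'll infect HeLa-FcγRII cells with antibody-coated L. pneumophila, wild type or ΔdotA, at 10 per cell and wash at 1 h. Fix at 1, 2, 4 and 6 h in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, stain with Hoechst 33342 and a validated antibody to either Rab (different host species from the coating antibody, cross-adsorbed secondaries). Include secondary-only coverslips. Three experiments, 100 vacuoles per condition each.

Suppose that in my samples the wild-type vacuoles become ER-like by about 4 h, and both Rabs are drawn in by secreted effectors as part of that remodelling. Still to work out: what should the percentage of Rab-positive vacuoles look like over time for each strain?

My readout is secondary antibody fluorescence around a Hoechst-stained bacterium, so what would glow there without any Rab? The coating antibody could, but the different host species and cross-adsorption make that unlikely. It would also outline both strains from the start and appear on my secondary-only coverslips.

Both Rabs are abundant at the Golgi, so a perinuclear bacterium could look positive by overlap. If I require a rim following the vacuole, that should add only a small background. Conversely, faint endogenous staining could hide some positives, but with validated antibodies and the Golgi as an internal staining control, I'd expect that to lower the plateau without erasing the trend. With no recruitment, both strains would stay low and similar.

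I therefore expect wild-type vacuoles to be infrequently positive at 1 h, rise through 2 h and reach their highest levels at around 4 h for both Rabs, probably staying elevated at 6 h. Tens of percent is a rough guess, since the premise fixes neither the height nor which Rab arrives first. The ΔdotA strain cannot deliver effectors and follows the endocytic route, so its curves should stay flat near background, at roughly 10% or less.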